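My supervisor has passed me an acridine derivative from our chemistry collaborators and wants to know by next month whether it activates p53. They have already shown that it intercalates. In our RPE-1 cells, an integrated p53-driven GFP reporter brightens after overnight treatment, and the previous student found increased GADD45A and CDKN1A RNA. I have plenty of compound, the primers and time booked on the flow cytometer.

I could add more target genes, but that would leave the question open. An intercalator that unsettles nucleosomes can turn on an integrated reporter with no p53 present. Even doxorubicin can, and at least one such compound also induces the cell's own targets. Paused polymerase and loosely held nucleosomes at stress promoters may explain this, although that link is only correlative. A stronger p53 band wouldn't establish cause either.

So my effort goes into obtaining a matched knockout of this reporter line. I'll combine several clones and blot them after treatment, since an empty lane from unstressed cells means little. Dominant-negative p53 can be my independent check.

Both lines will get GFP and qPCR measurements with vehicle, the acridine, etoposide and CBL0137. Etoposide breaks DNA while histones stay put, so it should brighten only wild-type cells. CBL0137 disrupts chromatin and should brighten both. If etoposide works in my knockout, I'll troubleshoot before interpreting anything.

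I'll use 1.5-fold dose steps to avoid jumping over a narrow peak, and pulse parallel wells with ethynyl uridine to see whether transcription shifts globally.

Cytometry gives me signal per cell, but I need reporter-free cells to show that knockout fluorescence clears background. For each line I'll record treated over vehicle and treated minus vehicle. Removing p53 may collapse the baseline, so an impressive fold change could represent very little GFP.

If the knockout stops responding, I can say the response requires p53. If it still responds, part of the effect bypasses p53, though p53 might still help in normal cells. I would then blot chromatin pellets for histone loss and recruitment of the chaperone FACT. Alongside, I'd examine comets, γH2AX and p53 serine 15 phosphorylation, expecting little change from pure chromatin damage.

Other labs report mixed outcomes, and I must find out whether RPE-1 behaves this way. Until then, my update will say that GFP and transcripts rose and their dependence on p53 is untested.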